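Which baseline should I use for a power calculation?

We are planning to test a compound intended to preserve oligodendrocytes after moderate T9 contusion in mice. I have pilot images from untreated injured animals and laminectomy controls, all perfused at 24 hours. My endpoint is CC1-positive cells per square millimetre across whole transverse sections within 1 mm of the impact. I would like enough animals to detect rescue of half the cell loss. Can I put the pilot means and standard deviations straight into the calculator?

Those means could understate the loss you hope to rescue, giving you a sample size for the wrong effect. A day after contusion, CC1 can label nearby grey matter neurons, and each one you count hides a missing oligodendrocyte. Your controls will not expose this, since CC1 behaves normally in sham grey matter. A compound that spared those neurons could even appear to protect oligodendrocytes.

Repair the endpoint first.

Begin by dividing each image into grey and white matter and comparing equal distances from the epicenter. CC1 remains usable in injured white matter, so your existing images can supply a baseline there.

Next, stain spare sections for CC1 and NeuN. Score overlap within single grey matter cells in both groups to estimate the neuronal share, f, of the CC1 count. Roughly (1 − f) times that count remains once neurons are removed. There is no established f to borrow, because the evidence is sparse and the labelling's reach and duration are unknown.

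Then examine cell shape. NeuN can fade after trauma, so overlap alone may underestimate f. A big soma with a big, pale nucleus should make you suspect a neuron.

Most importantly, recount grey matter with a nuclear lineage marker such as SOX10, requiring both it and CC1. Calculate densities per mouse, keeping confirmed oligodendrocytes and neurons apart. Do the same for any damage marker you add.

Finally, see how the difference between injured and sham animals changes under this definition. Use half the corrected loss as your target effect, along with the corrected standard deviation between animals.

If you cannot restain, power the experiment on white matter alone and limit its conclusions to that compartment. Describe the injured grey matter cells as unidentified and possibly neuronal.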